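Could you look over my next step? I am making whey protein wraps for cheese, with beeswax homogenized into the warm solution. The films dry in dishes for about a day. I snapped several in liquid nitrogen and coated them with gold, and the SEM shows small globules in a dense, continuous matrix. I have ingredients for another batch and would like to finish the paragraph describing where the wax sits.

The usual reading would be "dispersed wax", but SEM mainly records relief, so wax-rich layers can look continuous with the protein. Globules prove only that some wax stayed inside.

Recast with beeswax stained with Sudan III before homogenizing, and dry as before. View cross-sections by differential interference contrast at about 200×, beside a wax-free control. Look for red bands at both faces, since wax can also collect against the dish. Then survey each face separately by SEM. Write "dispersed" only if color runs throughout and both surfaces agree. Bands plus globules mean partial stratification.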